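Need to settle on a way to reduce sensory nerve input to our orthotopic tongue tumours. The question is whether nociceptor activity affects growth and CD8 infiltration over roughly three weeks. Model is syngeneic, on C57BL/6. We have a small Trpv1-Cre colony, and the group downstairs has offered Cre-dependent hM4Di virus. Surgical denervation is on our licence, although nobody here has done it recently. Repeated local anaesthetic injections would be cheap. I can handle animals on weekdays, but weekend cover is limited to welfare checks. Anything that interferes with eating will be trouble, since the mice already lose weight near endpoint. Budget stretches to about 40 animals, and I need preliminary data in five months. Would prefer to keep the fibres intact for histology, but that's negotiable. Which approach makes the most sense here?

I'd ablate TRPV1 nociceptors with resiniferatoxin in purchased C57BL/6 mice. You lose those fibres, but it needs no breeding or weekend dosing and spares tongue movement.

Once your licence covers it, give four-week-old mice 30, 70 and 100 µg/kg subcutaneously on consecutive days under anaesthesia. Wait four weeks, confirm loss of capsaicin eye wiping, then implant. Allow four mice for a pilot and 18 each for treatment and vehicle. Give everyone softened food, and collect on one fixed day before weight loss usually starts, splitting tumours for CD8 and CGRP staining.

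This tests whether the neurons matter, although it is systemic and doesn't isolate their firing. The other options compare as follows:

- hM4Di is the best follow-up for testing activity with intact fibres. Choose it now only if you have enough Cre mice and downstairs can already transduce trigeminal ganglia. Allow three to four weeks for expression, and give agonist in drinking water to control-virus mice too.

- Lingual nerve section is the fallback if an amendment would take too long. Keep it unilateral, with shams and refresher training, because numbness can cause tongue biting and impair feeding.

- Local anaesthetic isn't worth trying, as it lasts only hours and repeated injections inflame the tissue you're scoring.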